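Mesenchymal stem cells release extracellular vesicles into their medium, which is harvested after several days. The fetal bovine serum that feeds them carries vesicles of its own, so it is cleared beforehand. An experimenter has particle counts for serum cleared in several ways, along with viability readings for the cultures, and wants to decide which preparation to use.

A harvest's particle count is leftover serum background plus cellular output, and output depends on growth. Clearing must therefore spare growth factors. A 100 kDa membrane withholds most serum protein, so growth can slow at 5% or even 10% serum while viability looks normal. Polyethylene glycol (PEG) clears particles similarly but leaves roughly fourfold more protein.

Hence, combine four volumes of serum with one of sterile 50% w/v PEG 6000. After a night at 4°C, spin at 1,500 × g for 30 minutes and use the sterile-filtered supernatant at 5%. Evidence is limited, so check proliferation against untreated serum.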